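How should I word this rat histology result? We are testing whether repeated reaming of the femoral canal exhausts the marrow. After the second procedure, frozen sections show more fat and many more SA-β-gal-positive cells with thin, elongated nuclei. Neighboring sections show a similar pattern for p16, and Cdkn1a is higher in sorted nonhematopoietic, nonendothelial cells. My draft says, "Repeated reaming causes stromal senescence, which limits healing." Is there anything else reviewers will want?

They will want to know whose nuclei those are. An adipocyte squeezes its nucleus and cytoplasm into a rim that looks much like a stromal cell. In repeatedly injured mouse marrow, both of your markers can sit mainly in fat cells. That evidence is narrow, so check it in your rats. The Cdkn1a result is no substitute, since the sorted fraction is mixed and has lost most mature adipocytes.

Pair each marker with perilipin and a LepR antibody validated in rat, using adjacent sections if necessary. Establish nuclear ownership in z-stacks. Then tally all cells and positive cells per marrow area in three groups: adipocytes, LepR-positive cells lacking perilipin, and the rest.

For each rat, calculate each group's share of the positives and the percentage positive within that group. Compare abundance and percentages with same-sex controls. Extra adipocytes staining at the usual frequency mean that composition changed. "Stromal senescence" requires, at minimum, a higher percentage within stroma.

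Also drop "which limits healing." Staining cannot show that, and colony formation and osteogenesis need their own assays.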